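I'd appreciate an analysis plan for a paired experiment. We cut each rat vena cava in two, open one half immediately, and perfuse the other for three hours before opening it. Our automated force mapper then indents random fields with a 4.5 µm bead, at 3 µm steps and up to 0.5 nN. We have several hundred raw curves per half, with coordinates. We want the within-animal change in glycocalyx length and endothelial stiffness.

What stands out is that both halves are excised tissue, so your random fields probably include bare endothelium as well as coated patches. Pairing does not cancel this, because perfusion may change their proportions. Bare cells often stiffen with depth, and a brush fit converts that into a false short length and a high modulus. A pooled difference could show thinning and stiffening when only coverage has changed. Classify the curves before taking any differences.

1. Retain curves without a modulus plateau, since dropping them can remove bare sites.

2. Fit F = (16/9)E√R δ^(3/2) near contact and near peak load to get shallow and deep moduli. Here δ is indentation and R is 2.25 µm.

3. From the deep fit's contact position Z₀, compute h = Z₀ − Z + d + δ, with deflection d and piezo position Z increasing toward the tissue.

4. Obtain a provisional length L and grafting density N from F = 50k_BT R N^(3/2) L exp(−2πh/L), using 0.2 < h/L < 0.9.

5. Fit a two-component Gaussian mixture to log L and log deep modulus, keeping the best of many random starts. Give each curve its most probable label. Long and soft means covered, while short and stiff means bare.

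6. Keep L, N and the deep modulus at covered sites. Keep only the shallow modulus at bare sites.

7. For each half, calculate covered fraction, geometric mean covered length and each class's geometric mean modulus. Add effective coverage, which is covered fraction times mean covered-site NL. Compare each quantity within animals.

Two components will emerge regardless, so confirm that they are distinct and form spatial patches. Covered shallow moduli should be roughly 0.1–0.5 kPa. Support for this approach is limited and comes from mouse aorta without confirmatory staining. Test it by partially digesting a spare vein with hyaluronidase, which should move curves into the bare class without shifting the cluster centers much.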